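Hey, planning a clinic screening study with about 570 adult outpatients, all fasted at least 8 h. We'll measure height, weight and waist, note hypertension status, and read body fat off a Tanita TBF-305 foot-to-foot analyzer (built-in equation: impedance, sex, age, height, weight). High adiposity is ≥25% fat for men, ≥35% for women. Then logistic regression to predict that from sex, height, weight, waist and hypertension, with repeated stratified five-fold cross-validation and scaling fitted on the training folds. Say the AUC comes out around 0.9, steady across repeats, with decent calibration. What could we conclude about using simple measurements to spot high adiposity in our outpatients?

I'll start with what produces the label. The footplates sense callus, sweat and leftover cleaning fluid as well as the legs, while fasting and standing shift body water. With dry feet and consistent timing, I'd expect roughly a percentage point or two of error, which would blur borderline cases without creating a high AUC.

The scale and keypad matter more, because they feed weight, height and sex into both the Tanita's equation and the regression. Could impedance contribute enough to make that overlap harmless? It would have to drive most of the classification, but across ordinary outpatients, weight relative to height probably dominates within each sex. The regression could therefore score highly even if impedance were uninformative. Cross-validation and calibration can't expose this, since every fold shares the equation. Body size does track real fatness, but both methods could misclassify the same muscular or sarcopenic patient, and I'd count that as success.

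I'd conclude that simple measurements reproduce this Tanita's classification well, probably in large part by construction. The 0.9 doesn't establish accuracy for actual adiposity. For that, I'd validate against DXA in a subset spanning both sexes and the BMI range, checking whether waist and hypertension improve on BMI and sex alone.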